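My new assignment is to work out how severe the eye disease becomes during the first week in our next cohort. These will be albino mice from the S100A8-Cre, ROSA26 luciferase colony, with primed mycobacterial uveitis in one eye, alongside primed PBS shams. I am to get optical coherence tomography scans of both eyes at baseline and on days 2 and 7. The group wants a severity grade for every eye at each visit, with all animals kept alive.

Is there anything about this colony that should change my plan? It would be a poor choice for detecting the acute influx by emitted light. In this model, live S100A8-Cre mice show no consistent contrast between eyes despite all the neutrophils, and LysM-Cre is the reporter to use for that purpose.

My grades, though, will come from tomography. The scanner sends in its own light and builds a picture of structure from what scatters back. Skin glow and impaired luciferase are both possible explanations for the reporter's trouble, and neither would affect a scan. The transgenes are simply incidental to my job.

So I need the usual things: consistent scan positions, coded files so that I cannot tell the groups apart, and one grading scale throughout. I will assess inflammatory cells and structural changes, then compare each injected eye with its baseline, its fellow and the shams. The scans will not identify cell types, but I have only been asked for severity. I will book the scanner and grade this cohort as planned.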